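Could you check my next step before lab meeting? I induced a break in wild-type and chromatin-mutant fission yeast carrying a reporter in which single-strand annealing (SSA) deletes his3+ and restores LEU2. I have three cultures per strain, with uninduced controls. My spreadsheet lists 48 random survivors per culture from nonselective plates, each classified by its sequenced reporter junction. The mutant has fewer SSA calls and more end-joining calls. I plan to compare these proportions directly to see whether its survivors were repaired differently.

Go ahead with that comparison. SSA can be undercounted when calls depend on growth without leucine, because a colony may contain rebuilt LEU2 yet fail to grow. Your calls come from the junction sequences of unselected survivors, so that concern does not apply.

For each culture, divide the number in each repair class by the number typed, and correct for uninduced background. Compare strains using cultures as the replicates, and give confidence intervals. Report survival alongside the proportions, since end joining can make up a larger share of survivors without becoming more frequent per cell plated.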